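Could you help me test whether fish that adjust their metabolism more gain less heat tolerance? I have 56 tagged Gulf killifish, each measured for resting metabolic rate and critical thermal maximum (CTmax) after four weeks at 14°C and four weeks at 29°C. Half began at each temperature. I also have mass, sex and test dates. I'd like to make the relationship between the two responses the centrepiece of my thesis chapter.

The usual approach is to correlate the two change scores across all fish, but your schedule could manufacture that relationship. Previous warm acclimation and testing can leave cold CTmax about a degree higher and cold metabolism lower, with no comparable effect in reverse. Warm-first fish then combine smaller tolerance gains with larger metabolic changes, despite your balanced design.

1. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism and adding tank if replicated. Omit period, which duplicates the interaction.
2. Estimate the order difference at 14°C and at 29°C, with confidence intervals. A gap confined to 14°C suggests warm carryover. If you find one, take mean temperature effects from the first round only.
3. Score CTmax as warm minus cold, and mass-corrected metabolism as log2(warm/cold).
4. Most importantly, correlate these scores within each order group and check that both agree. A relationship that appears only on pooling does not support a trade-off.

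Evidence for this carryover comes from one species, so step 2 is your own check. Next time, start every fish cold and keep some constant-temperature controls.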